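When mapping yeast transcription factors by ChEC-seq, shortening the linker to micrococcal nuclease (MNase) from 33 to 8 residues does not sharpen cuts or make two-sided cutting one-sided. Expect essentially the same pattern or, in bench experience, sometimes no cleavage at all. Keep the long linker, especially in a shared cassette: eight vector-encoded residues, then 3×FLAG with a few joining residues.

A factor that cuts on one flank when tagged at its C-terminus can cut on both when tagged at its N-terminus. Neither comparison is like-for-like: the short linker also lacks the charged FLAG tag, and the N-terminal fusion is plasmid-expressed, so composition or expression could be responsible. A short linker may fail because MNase cannot reach DNA, or because the fusion is unstable or inactive.

If you need a short linker, run both versions and free MNase through a calcium time course, examine the DNA on agarose, and blot for the factor or MNase. Rebuild a missing or degraded fusion, and return to the long linker if an intact one does not cut.

Digest permeabilized cells with 2 mM calcium at 30°C, and call sites at about 30 seconds, when peaks are reproducible and carry strong motifs. Align strong matches (p < 0.001) by strand, and average fragment ends per base across 100 bp. Multiply counts by genome size divided by mapped fragments, then subtract an equally normalized free nuclear MNase control.

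If you need orientation, compare the flanks: one-sided cutting reveals it, but symmetric cutting does not imply unoriented binding. For symmetric cuts, first try tagging the other terminus, especially if it sits closer to DNA, though this may not help.

A 20-minute sample is optional, and late, poor-motif peaks need independent validation. Their DNA shape resembles that of identically processed random sites, and about half lie within 250 bp of a strong site, far more than chance predicts. They may reflect transient binding or merely nonspecific cuts in nearby open chromatin, which a free-MNase control does not exclude. Give random sites the same motif search and alignment, then compare shape and distance to strong sites.

This holds for budding yeast general regulatory factors. With C-terminal tags, Abf1 cuts on both flanks with either linker, and Reb1 cuts mainly upstream with either. Rap1 cuts on both flanks and within its motif, but only with the long linker. A short-linker fusion that already cuts well remains usable. Check linker and timing before relying on them for other proteins or organisms.

By default, use the 33-residue linker, call sites at about 30 seconds, read orientation from any one-sided cuts in that sample, and treat late, poor-motif peaks as unconfirmed.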